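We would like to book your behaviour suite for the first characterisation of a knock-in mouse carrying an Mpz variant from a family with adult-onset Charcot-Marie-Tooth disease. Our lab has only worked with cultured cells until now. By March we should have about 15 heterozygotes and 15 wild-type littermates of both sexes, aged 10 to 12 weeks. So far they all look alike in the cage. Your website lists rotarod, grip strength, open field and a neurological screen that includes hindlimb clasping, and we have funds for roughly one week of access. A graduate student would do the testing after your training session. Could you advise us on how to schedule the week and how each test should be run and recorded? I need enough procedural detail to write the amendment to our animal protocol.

I'd run the least stressful tests first. Test blind to genotype at the same time daily, after 30 minutes of acclimatisation, cleaning between mice.

1. On Monday, record distance and rearing for 10 minutes in a dim, roughly 40 cm open field.
2. On Tuesday, weigh and score gait, tremor and toe spread. Film three 10-second tail suspensions. Score clasping as 0 for splayed, 1 for one hindlimb retracted, 2 for both partly retracted and 3 for both fully retracted, each for over half the trial.
3. On Wednesday, record peak forelimb and four-limb grip force, averaging three steady horizontal pulls each, a minute apart. Then train on the rotarod for three 60-second runs at 4 rpm.
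4. On Thursday and Friday, run three rotarod trials, accelerating from 4 to 40 rpm over 300 seconds, with 15-minute rests. Record time to falling or one full passive rotation.
5. Unless Tuesday's clasping was obvious, finish Friday, after a rest, with one continuous six-minute suspension from a fixed support, filmed belly-on. Mildly affected mice may close their hindlimbs only after several minutes. Compare the angle between the hindlimbs with wild types at 1 to 2 and especially 4 to 5 minutes. Plot each minute too, as your line's timing may differ.

In the amendment, specify the six-minute duration, padding beneath the rod and stopping for injury, laboured breathing or distress.

With an adult-onset variant, normal results at this age are quite likely, so treat this as a baseline and request repeats at 6, 12 and 18 months. Include nerve conduction and terminal nerve histology, which often detect disease earlier. If you can only ever fund one week, I'd spend it nearer 12 months.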